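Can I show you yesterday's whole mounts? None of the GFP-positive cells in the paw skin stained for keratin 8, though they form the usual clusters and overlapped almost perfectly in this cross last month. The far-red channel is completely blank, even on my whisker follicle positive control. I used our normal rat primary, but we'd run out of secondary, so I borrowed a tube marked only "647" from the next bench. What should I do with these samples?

Keep them, as they can probably be restained. The blank positive control points to failed staining, most likely because the borrowed secondary isn't anti-rat.

1. Store them in PBS at 4 °C in the dark, unmounting gently if needed.
2. Ask what the tube contains, and image a known good far-red slide to check the microscope.
3. Wash, reblock and add a verified anti-rat 647, typically 1:500 for one or two nights at 4 °C. Try the whisker control and one paw piece first, since the primary should still be bound.
4. If they stay blank, repeat with fresh primary and then secondary.

If the borrowed antibody was raised in goat, avoid adding any anti-goat secondary. Don't score the cells as keratin 8 negative until the control works.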